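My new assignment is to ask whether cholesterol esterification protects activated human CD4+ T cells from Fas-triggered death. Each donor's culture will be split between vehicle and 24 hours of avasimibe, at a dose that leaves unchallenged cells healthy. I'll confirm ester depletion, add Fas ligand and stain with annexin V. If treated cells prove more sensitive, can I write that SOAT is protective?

Most people would first ask whether the drug simply kills cells, but this dose doesn't do so on its own.

What bothers me is that I'd be verifying one consequence of a treatment and declaring it the cause of another. Two consequences can travel together merely because the same substance produces both, by separate routes. Watching only one route can't tell me which matters.

Here the unwatched route is glucosylceramide synthase (GCS). Avasimibe suppresses it in these very cells, so that plasma membrane ceramide accumulates and hexosylceramide declines, on a scale similar to the GCS inhibitor D-PDMP. The evidence is only pharmacological and says nothing about Fas. Yet ceramide can promote Fas signalling, so I suspect my error would be to overstate SOAT's protection.

I can't write that sentence without more measurements. Before adding ligand, I'll take membranes for hexosylceramide and ceramide, and express their ratio relative to each donor's vehicle ratio. A consistent drop would suggest reduced GCS activity. I'll also challenge cells given eliglustat, to inhibit GCS selectively, and pactimibe, to inhibit SOAT without GCS, at a harmless dose giving similar ester loss. D-PDMP won't do as the comparator, since it can raise ceramide through off-target effects.

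Sensitisation by eliglustat alone would point to GCS, and by both drugs to possible contributions from each. If only pactimibe sensitises, with sphingolipids unaltered, I can argue that SOAT protects.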